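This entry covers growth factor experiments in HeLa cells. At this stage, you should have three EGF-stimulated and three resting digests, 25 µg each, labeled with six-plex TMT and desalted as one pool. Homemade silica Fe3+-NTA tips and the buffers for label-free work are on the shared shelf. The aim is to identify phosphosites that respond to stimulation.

1. Equilibrate and load in acetonitrile-free 0.5% acetic acid (about pH 3). Label-free buffers, including 6% acetic acid, can leave TMT phosphopeptides unbound.
2. Rinse with 1% trifluoroacetic acid in 80% acetonitrile, then loading buffer, so that stringency follows binding.
3. Release peptides with 200 mM ammonium dihydrogen phosphate, which competes for iron, and desalt.
4. On a labeled practice pool, dry, desalt and re-enrich the flow-through and washes, because reporter ratios conceal losses.
5. Record E/(E+F), using each peptide's first (E) and second (F) eluate areas. Treat this as a ceiling on recovery, since material that never binds goes uncounted.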